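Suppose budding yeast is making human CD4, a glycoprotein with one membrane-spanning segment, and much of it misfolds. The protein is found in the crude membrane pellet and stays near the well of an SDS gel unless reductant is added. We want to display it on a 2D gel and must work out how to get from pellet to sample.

Begin with what the gel receives. If extraction leaves an amount S in the supernatant and P in the pellet, only R = S/(S + P) is available for focusing.

Next, consider what holds the protein back. Disulfides join the chains, misfolded regions cling together, and anchors sit in lipid. DTT addresses the first, urea and thiourea the second, and CHAPS the third.

Washing first with Triton X-100 removes lipid while the chains remain linked. Each aggregate now carries many exposed anchors, which probably bind those of its neighbors. The enlarged particles can resist even the complete buffer, so P rises and R falls.

It follows that detergent should arrive only together with denaturant and reductant. Wash without detergent or not at all, then mix the membranes in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature. Spin at 16,000 × g for 45 minutes at 20°C.

The mechanism is unproven and the evidence slim, so measure R by immunoblotting equal proportions of supernatant and pellet boiled in SDS with DTT.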